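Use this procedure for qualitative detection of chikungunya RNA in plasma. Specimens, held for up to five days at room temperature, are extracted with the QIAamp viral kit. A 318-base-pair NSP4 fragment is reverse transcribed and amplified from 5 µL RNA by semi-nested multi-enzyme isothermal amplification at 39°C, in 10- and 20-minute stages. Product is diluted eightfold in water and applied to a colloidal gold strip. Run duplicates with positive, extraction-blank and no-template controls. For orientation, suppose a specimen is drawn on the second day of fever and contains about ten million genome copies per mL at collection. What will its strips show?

The starting point is the number of copies reaching the reaction. With a typical QIAamp extraction of 140 µL plasma eluted in 60 µL, ten million copies per mL gives about 120,000 copies in 5 µL at full recovery. Ordinary extraction losses would leave roughly 50,000 to 100,000, with most plasma inhibitors removed.

The main concern is five days at room temperature. Free RNA degrades quickly in plasma, but much of the viral RNA is protected inside particles, and detection needs only a short intact stretch, regardless of whether the virus remains infectious. Assuming a rough detection limit of tens to hundreds of copies per reaction, storage would have to destroy well over 99% of the target to threaten the result. Even a tenfold loss would leave thousands of copies. Storage could matter for a specimen near the detection limit, but is unlikely to matter for this one.

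At the other extreme, abundant product can weaken a test line by separately saturating the gold conjugate and capture sites. However, the amount of labelled product is capped by the primer and probe supply, and the eightfold dilution reduces it while improving flow. Complete loss of the line is unlikely.

Both duplicate strips should therefore show a clear test line and a control line, and be read as positive for chikungunya RNA. The positive control should show both lines, while the extraction blank and no-template control should show only the control line. Line intensity should not be read as viral load.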